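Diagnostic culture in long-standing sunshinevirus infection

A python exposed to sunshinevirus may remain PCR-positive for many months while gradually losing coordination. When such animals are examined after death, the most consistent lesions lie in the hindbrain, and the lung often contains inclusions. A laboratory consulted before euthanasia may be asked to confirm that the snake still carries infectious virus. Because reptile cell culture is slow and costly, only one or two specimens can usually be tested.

A report of "no infectious virus" based on brain culture could easily misclassify a snake that is still shedding. At this stage, lesions are a poor guide to recovery, and neither brain nor lung is likely to yield virus. The brain damage may be partly immune-mediated, although this is untested.

Instead, collect oral-cloacal swabs into buffered saline weekly during life, freezing a portion of each. Because shedding fluctuates, rank all swabs, including early ones, by qPCR and culture the strongest. Vortex, clarify and filter it at 0.45 µm, then inoculate viper heart cells in medium with antibacterial and antifungal agents. Use pooled, homogenised and clarified liver and kidney for the second culture, leaving brain and lung for histology.

Passage about weekly alongside controls from uninfected animals, look for syncytia, and confirm by supernatant qPCR. If both cultures fail, try another strong swab.

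The evidence is limited and comes from carpet pythons. For other hosts, other cell lines or acute disease, compare specimens yourself before relying on this order.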